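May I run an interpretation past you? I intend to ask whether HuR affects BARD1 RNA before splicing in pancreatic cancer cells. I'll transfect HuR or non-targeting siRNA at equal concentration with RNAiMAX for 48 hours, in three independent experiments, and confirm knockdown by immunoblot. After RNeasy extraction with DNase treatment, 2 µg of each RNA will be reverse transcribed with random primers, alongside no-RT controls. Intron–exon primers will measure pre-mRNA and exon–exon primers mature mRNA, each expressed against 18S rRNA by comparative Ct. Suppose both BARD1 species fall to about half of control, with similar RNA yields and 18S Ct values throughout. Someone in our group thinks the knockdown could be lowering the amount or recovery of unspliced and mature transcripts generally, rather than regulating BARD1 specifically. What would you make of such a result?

The colleague's suggestion deserves sizing up because 18S cannot strictly exclude it. Ribosomal RNA makes up most of the 2 µg input, so similar yields and 18S Ct values would be expected even if polymerase II transcripts had declined. To explain the result, however, both unspliced and mature transcripts would have to halve generally. HuR regulates a subset of RNAs and is not a general transcription factor, so such a collapse is unlikely in healthy cultures at 48 hours. Selective recovery is less likely still. Both arms receive the same lipid, siRNA concentration and extraction, and there is no evident reason for the column to lose half of both species in only one. A few unrelated transcripts, measured with both primer types in the same cDNA, would check this cheaply.

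The more relevant limit concerns mechanism. Intron-containing RNA reflects the balance of transcription, splicing and nuclear decay. With clean no-RT controls, its fall is a real RNA change. Destabilisation of mature mRNA alone should leave the precursor unchanged, while a simple splicing block should raise it relative to the mature form. A parallel halving fits reduced transcription or increased precursor decay. Either could be indirect, for example because BARD1 expression follows the cell cycle and HuR loss can slow proliferation. That would change the explanation while leaving the effect at the precursor stage.

The result would thus be best read as HuR knockdown lowering BARD1 RNA at or before the pre-mRNA stage, with the mature message following, and a general loss of transcripts is an unlikely explanation. It would not yet show that HuR acts directly on the precursor. A second siRNA or rescue and a cell-cycle profile would strengthen the attribution, while brief 4-thiouridine labelling and HuR crosslinking with intronic primers would help distinguish altered synthesis from direct stabilisation.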